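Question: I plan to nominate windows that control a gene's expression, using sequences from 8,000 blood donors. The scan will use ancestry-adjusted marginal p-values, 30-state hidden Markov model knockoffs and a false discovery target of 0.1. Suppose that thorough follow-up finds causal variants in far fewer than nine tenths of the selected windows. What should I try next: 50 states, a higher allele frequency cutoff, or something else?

Best answer: Both adjustments leave the basic arrangement intact, with a model supplying the negative controls and a score that responds to anything correlated with a cause. Any correlation that the model misses can benefit the real candidate alone, so the controls report fewer mistakes than are being made.

In your scan, null windows linked to expression variants would probably be beating their knockoffs for that reason. You could spend another round of follow-up on an equally inflated list, or wrongly blame the assays.

Hidden Markov model knockoffs can still exceed the target at 50 states, and on common variants, when the score is a marginal p-value. Try sequential regression knockoffs, which control the rate in the same simulated circumstances. Cluster tightly linked variants, fit each dosage in turn from correlated neighbours outside its cluster and their existing knockoffs, and add permuted residuals. Generate five sets jointly.

Before any more bench work, run the new generator and your score together on hundreds of expression traits simulated from your genotypes. Give them known causal variants, since shuffled traits cannot reveal this failure, and check that the false fraction averages 0.1 or less.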